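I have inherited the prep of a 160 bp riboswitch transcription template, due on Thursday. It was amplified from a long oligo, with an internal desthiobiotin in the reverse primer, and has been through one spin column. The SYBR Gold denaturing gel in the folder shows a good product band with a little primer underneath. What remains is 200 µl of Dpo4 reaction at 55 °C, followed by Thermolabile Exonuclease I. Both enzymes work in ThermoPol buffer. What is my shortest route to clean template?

Put the Dpo4 reaction over a second column as soon as it leaves 55 °C, before adding any exonuclease. The shared buffer makes one tube tempting, but I can see primer on that gel. At 37 °C, brief matches between primers become stable enough for Dpo4 to extend, and Exonuclease I cannot remove the resulting double-stranded dimers. I can't assume digestion will get there first, and a quick heating won't kill Dpo4, so the polymerase and dNTPs have to come out.

I'll make the eluate up to 200 µl in 1X ThermoPol, save a little, and digest with 1 µl of exonuclease for 4 minutes at 37 °C. The tube then sits on ice until the block is ready for 1 minute at 80 °C. Last comes a column with two washes and elution in 10 mM Tris-HCl, pH 8.0.

I have no figures for how much dimer to expect, so I'll run the saved and finished samples on native and denaturing gels. A new band between primer and template would mean gel purification.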